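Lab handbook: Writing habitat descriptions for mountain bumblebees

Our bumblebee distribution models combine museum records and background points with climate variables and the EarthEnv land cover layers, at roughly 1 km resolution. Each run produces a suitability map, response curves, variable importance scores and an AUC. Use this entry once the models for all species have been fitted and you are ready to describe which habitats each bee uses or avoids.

1. **Check whether suitable sites lie where land cover is uncertain.** For every pixel, calculate C = max(p1, ..., pK), where each p is a class score. Omit open water, but keep land classes dropped from the model. Map C beside suitability and compare it at bee records and background points. This matters most because EarthEnv merges several maps, so its scores reflect their agreement as well as cover. No cutoff is established, so use the background distribution as your reference. Inspect steep and cloudy areas closely, since source maps are often poorer there.

2. **Put all species' response directions in one table.** Include every important class. If forest, herbaceous vegetation and cropland all decline and nothing rises, suspect uncertainty. Conflicting maps spread a pixel's score thinly, making its bees seem to shun everything.

3. **Match the wording to C.** If suitable sites have low values, report that suitability peaks where land cover is uncertain, and withhold claims of avoidance or edge preference. High C at records, together with a positive response to a plausible class, gives less cause for concern.

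4. **Use outside evidence to explain low values.** Real mosaics, vegetation that fits no class and mapping errors look alike in these layers. Field plots or independent, finer imagery can separate them. A diversity index from the same scores cannot, because disagreement also raises it.

5. **Refit twice.** Use climate alone, then climate with productivity or canopy structure in place of land cover. Compare predicted area and map overlap alongside AUC, because similar AUCs can hide different maps. Neither AUC nor variable importance proves that a layer represents habitat.

The size of this bias is unknown and the replacement predictors are unproven, so check each species. Skip the certainty check for validated fractional cover, where a low maximum means real mixture.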